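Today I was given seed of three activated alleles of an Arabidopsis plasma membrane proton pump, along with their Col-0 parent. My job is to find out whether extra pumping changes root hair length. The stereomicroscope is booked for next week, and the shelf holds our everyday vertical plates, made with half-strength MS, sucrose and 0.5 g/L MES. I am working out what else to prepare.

Hair length depends on the pH around the root, and these roots will lower that pH themselves. Our everyday plates are too weakly buffered to stop them, so the mutants could look short there yet outgrow Col-0 on stronger buffer.

I will therefore sow every line on both 0.5 g/L and 10 mM MES, pouring the two batches together. The latter needs 1.95 g of anhydrous MES per litre. Both go to pH 5.7 with KOH, and I should balance potassium because activated lines are sensitive to high levels. Col-0 also gets a pH series down to 5.0, to show what acidity alone does.

On day three I will measure several hundred hairs per group, average by seedling and test whether the genotype difference depends on buffer. If a shortfall closes or flips at 10 mM, acidified medium is the likely explanation.

That concentration is only a working value. Should the roots still acidify it, I will try more MES while making sure Col-0 stays healthy.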